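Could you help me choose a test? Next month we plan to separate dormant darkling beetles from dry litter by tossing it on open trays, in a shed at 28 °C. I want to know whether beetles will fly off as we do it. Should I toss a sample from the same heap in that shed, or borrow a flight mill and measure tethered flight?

Toss the sample. I did hesitate, because a test that omits an animal's natural reason to act can understate its abilities. Dormant darkling beetles may ignore being thrown and still fly from a wet tile surrounded by water, probably because they want to get dry. Yours may well be capable fliers that never show it.

But that misleads only someone who is asking whether they can fly. You are asking whether tossing makes them fly, and a beetle that stays put stays in your tray, whatever its reason. A mill would answer a different question. Use your real trays and usual motion, count the departures, and report the fraction lost during sorting.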